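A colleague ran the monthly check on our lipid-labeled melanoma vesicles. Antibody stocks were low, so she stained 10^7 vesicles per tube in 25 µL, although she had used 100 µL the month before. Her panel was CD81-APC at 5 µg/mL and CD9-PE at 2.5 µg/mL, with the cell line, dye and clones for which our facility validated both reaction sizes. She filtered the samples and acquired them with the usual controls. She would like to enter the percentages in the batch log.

Her approach is sound, and the percentages can go in the log.

A smaller reaction causes trouble when a marker's labeling depends on volume. CD63 is the known example: with vesicle number and antibody concentration held constant, going from 100 to 25 µL can leave about a quarter as many positives, and twice the antibody may not restore them. That is why each marker needs its own check of volume and input.

She measured only CD81 and CD9, which generally tolerate this change in melanoma vesicles, and both volumes are already validated for her exact materials. Nothing calls for a repeat or a correction. The review is therefore the ordinary one.

1. Confirm the amounts. Concentration in µg/mL times volume in µL gives nanograms, so her tubes should have received 125 ng of anti-CD81 or 62.5 ng of anti-CD9.
2. Check that they were mixed in the dark for 45 minutes at room temperature, then cleared of free antibody on a 300 kDa filter.
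3. Check that the cytometer triggered on the membrane dye, that aborted events stayed under 5%, and that counts fell in proportion to dilution. These checks support reading the events as individual vesicles.
4. Look at the controls. Detergent should abolish the positive events, and antibody without vesicles should produce very few.
5. Set each gate on an isotype used at the same concentration as the antibody, since background can depend on dose.
6. Divide marker-positive events by all gated vesicle events and multiply by 100. Record that value with the reaction volume, vesicle input and antibody concentration.

She can compare these entries directly with last month's and keep using the smaller reaction for this panel, which takes a quarter of the antibody.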